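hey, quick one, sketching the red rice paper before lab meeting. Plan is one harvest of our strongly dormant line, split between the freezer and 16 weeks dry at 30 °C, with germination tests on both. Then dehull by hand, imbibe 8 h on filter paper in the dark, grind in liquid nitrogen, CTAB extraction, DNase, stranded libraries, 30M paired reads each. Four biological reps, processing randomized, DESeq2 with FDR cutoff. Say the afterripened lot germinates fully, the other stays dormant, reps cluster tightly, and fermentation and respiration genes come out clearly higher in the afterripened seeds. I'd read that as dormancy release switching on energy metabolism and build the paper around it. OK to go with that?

Using one harvest removes most genetic and maternal differences, and CTAB suits starchy grain with a tannin-rich pericarp. Freezing should preserve dormancy in adequately dry seed. Dehulling can weaken it, but that is a small worry in a strongly dormant line, assuming your germination tests use dehulled grain. Eight hours should also precede visible germination, so you are unlikely to be comparing seedlings with seeds.

The harder question is what else happens during 16 weeks at 30 °C. Your comparison treats warm storage as changing only dormancy, but dry seeds also accumulate oxidative damage to membranes and mitochondria, which they cannot repair until wetted. Rice embryos are particularly good at fermenting when respiration falls short. A mildly aged lot could therefore raise fermentation transcripts to cover an energy deficit, raise respiratory transcripts to rebuild its mitochondria, and still germinate fully.

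That would give your predicted result with nearly the opposite meaning. Tight clustering cannot separate the explanations, because every afterripened replicate has both lost dormancy and spent months in the warm. Transcript levels also cannot tell you whether the seeds are actually producing more energy.

I'm fairly confident this ambiguity makes the headline risky, though I can't say which explanation is right. Before building the paper around it, I'd add one control: put fresh seed of a closely related nondormant line through both storage treatments and measure the same genes at eight hours. A similar rise there, with no dormancy to lose, would point towards storage itself, while a rise confined to your dormant line would support a link to dormancy release. For lab meeting, the supportable reading would be that afterripened seeds express these genes more strongly, with the cause still open.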